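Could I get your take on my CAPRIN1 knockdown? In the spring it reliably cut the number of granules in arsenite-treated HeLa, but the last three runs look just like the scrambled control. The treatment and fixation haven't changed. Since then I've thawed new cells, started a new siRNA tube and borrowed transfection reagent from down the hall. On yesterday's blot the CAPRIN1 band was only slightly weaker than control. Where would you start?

I'd start with the transfection, because your blot already explains the missing phenotype. With most of the CAPRIN1 still there, you'd expect granules to look like the control, so hold off on arsenite runs until the knockdown is back.

The borrowed reagent is my first suspect. It may be a different formulation, meant for plasmids, or may have been frozen or left out. Get a fresh supply of what you used in spring. Next is the siRNA, which could have been resuspended at the wrong concentration or incompletely dissolved. Check that the sequence matches the old order, redo the dilution arithmetic and measure the A260. The cells come third, since HeLa usually transfect easily, but they can do poorly just after thawing or when too dense. Give them two or three passages, transfect at 30 to 50% confluence and test for mycoplasma.

One plate should separate these. Cross the borrowed and fresh reagents with your new CAPRIN1 siRNA, a scrambled control and an siRNA known to work, ideally any left in the spring tube. Use your spring conditions, or 10 to 20 nM with about 1.5 µL RNAiMAX per well of a 24-well plate, and blot at 72 hours. If only the fresh reagent works, you have your answer. If the known siRNA works and the new one fails with both reagents, replace the tube. If everything fails, thaw a vial frozen nearer the spring experiments.

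Load a half and a quarter amount of control lysate alongside, because a saturated band can make a decent knockdown look slight. I'd want at least 70 to 80% depletion before counting again. If you only get partway, try reverse transfection with a second round 48 hours later, or a different siRNA.

When you return to imaging, co-stain for CAPRIN1 if your antibody allows it, so you can score the cells that actually lost the protein.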